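Many laboratory off switches are really dimmers. Cell biologists timing protein transport in trypanosomes supply radioactive amino acids briefly, then dilute them to end the labelling. In some lines it continues anyway, possibly from stores inside the cell, and disguises the early departure of protein. An unnoticed remainder makes a real change look small.

Plant engineers can face a similar puzzle.

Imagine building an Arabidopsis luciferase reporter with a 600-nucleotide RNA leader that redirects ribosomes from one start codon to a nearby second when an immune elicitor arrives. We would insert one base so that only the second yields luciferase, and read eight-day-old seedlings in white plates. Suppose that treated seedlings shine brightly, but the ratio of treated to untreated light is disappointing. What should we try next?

The insertion, like the dilution, is trusted to stop something completely. But it only diverts ribosomes that use the first start, and others probably glide past and make luciferase at rest. That inflates the denominator and makes a good leader look feeble. The trypanosome remedy, halting all protein synthesis, would destroy the signal here.

Instead, make two further changes together. Give the first start a strong Kozak context, the adenine-rich setting that plant ribosomes recognise best, and add about 15 nucleotides between the starts. Keep the frameshift and the full leader. Each change alone leaves a leak, whereas the combination quiets the background and remains inducible. The evidence covers just one leader, so remeasure both treatments beside reporter-free seedlings, and vary the spacer three nucleotides at a time if needed.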